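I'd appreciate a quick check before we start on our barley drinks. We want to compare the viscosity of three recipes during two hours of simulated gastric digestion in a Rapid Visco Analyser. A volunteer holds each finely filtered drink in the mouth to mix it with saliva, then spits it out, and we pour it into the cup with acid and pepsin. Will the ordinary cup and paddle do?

The ordinary smooth cup is the usual choice, and its weakness is that a cohesive chewed lump can ride around on the paddle unmixed. That is when you need three thin wall baffles to narrow the gap to about 1 mm. Your filtered drinks are liquids and form no such lump, so go ahead with the ordinary cup and paddle. Run each recipe in triplicate, in random order, at pH 3 and 37 °C, keeping dilution and speed constant. Then compare their final apparent viscosities.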